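It is easy to attribute every brief interruption of current in the Y512A mutant of the CLC-0 chloride channel to its fast gate, since the mutation is said to hold the slow gate open. In fact the slow gate still closes, making the fast one seem less often open than it is. A process weakened by mutation can remain strong enough to shape a measurement.

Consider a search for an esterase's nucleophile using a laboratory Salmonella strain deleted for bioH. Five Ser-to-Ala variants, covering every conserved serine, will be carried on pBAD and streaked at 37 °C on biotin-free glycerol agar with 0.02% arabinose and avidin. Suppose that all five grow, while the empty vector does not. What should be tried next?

As with the channel, a small alteration is expected to eliminate an activity, so whatever survives will be credited to something else. Surviving catalysis, like the surviving closures, could send us after the wrong part of the protein. Unlike long closures, it cannot be edited out of a record, because a colony shows only that supply met demand. The supply must be lowered.

In E. coli, the demand for biotin is so slight that an induced catalytic Ser-to-Ala mutant can satisfy it. This is known for one esterase, and in Salmonella it remains a suspicion. To check, restreak the same variants on 0.2% glycerol without arabinose, beside induced plates. Score them there if the wild type complements and the vector fails, or else at the least inducer that the wild type needs. A variant that grows only when induced may well have lost its nucleophile. If all still grow, reduce expression with glucose or a lower-copy vector, and recheck the wild type.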